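Anyone testing sheep for mycoplasma by PCR would expect undiluted nasal swab DNA to reveal the most carriers. Yet a tenfold dilution can find more, because something that survives extraction, possibly background DNA, inhibits amplification. A purified sample can still contain enough foreign material to hide a scarce target.

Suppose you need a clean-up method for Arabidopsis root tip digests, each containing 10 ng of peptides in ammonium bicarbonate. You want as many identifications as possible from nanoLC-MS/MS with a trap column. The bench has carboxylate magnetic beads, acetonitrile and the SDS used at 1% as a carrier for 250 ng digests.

Bead clean-up (SP2) corresponds to the extraction, and carrier SDS to the inhibitor that slips through. Although 5% is manageable at 250 ng, 1% at 10 ng loses about three quarters of identifications, probably through residual detergent. The root tips would seem to lack proteins they contain.

Dilution would waste scarce peptide, so change the carrier. Polyethylene glycol (PEG) at 0.01–0.1% happens to help, and can more than offset clean-up losses.

1. Omit SDS. Prepare a 2% stock from equal parts PEG 200, 400, 600, 3000, 4000 and 8000.
2. Add 0.75 µL to 14.25 µL of digest.
3. Mix in 6 µL of beads (50 µg/µL) and 399 µL of acetonitrile. After five minutes, magnetize and discard the liquid.
4. Wash twice with 500 µL of acetonitrile.
5. Elute twice with 54 µL of 2% acetonitrile, then centrifuge, concentrate and acidify.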